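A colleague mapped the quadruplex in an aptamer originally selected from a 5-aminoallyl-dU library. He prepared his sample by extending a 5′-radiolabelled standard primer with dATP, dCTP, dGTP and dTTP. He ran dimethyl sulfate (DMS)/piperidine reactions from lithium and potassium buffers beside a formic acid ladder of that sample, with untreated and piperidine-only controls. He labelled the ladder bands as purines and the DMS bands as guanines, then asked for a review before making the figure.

The bands in a chemical cleavage lane depend on which residues are physically present in the labelled strand. When that strand contains 5-aminoallyl-dU, the residue is cut in both the formic acid and DMS reactions after piperidine, and it must be counted in both to keep the numbering from drifting. This sample, however, was made with dTTP and a standard primer. It contains ordinary thymine, so his reading of A+G in the ladder and G in the DMS lanes is right.

He can finish the analysis in the normal way.

1. He should list the purines in the sequence, remembering that destruction of residue n gives a labelled fragment of n−1 nucleotides. Every C and T should leave a gap.

2. He should confirm that most material remains full length and inspect both controls for background breakage. If the DNA is overcut, he should repeat the reaction with less DMS or a shorter exposure.

3. He should fix the numbering at an unmistakable group of bands, because the smallest products can be lost during precipitation. Bands strong only in the ladder are adenines, and those also present in the lithium DMS lane are guanines.

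4. He should check that the number of ladder bands in the resolved region equals the number of purines there.

5. He should subtract background, divide each band by its total lane signal, and compute 1 − (potassium intensity / lithium intensity) for each guanine. Lithium disfavours quadruplexes, so values approaching one suggest participation in a tetrad, while values near zero indicate little change in accessibility.

His band labels need no correction for the library's chemistry. The legend should state that the footprint describes the thymine version of the aptamer, since that is the molecule he probed.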